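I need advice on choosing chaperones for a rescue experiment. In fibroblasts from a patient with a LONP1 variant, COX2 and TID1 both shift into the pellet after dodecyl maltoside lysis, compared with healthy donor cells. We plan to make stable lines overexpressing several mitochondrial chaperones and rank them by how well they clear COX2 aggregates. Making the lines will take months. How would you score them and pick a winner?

The customary score is the fall in pellet signal, but that could reward a chaperone for changing membrane extractability or lowering COX2 abundance. COX2 can pellet after gentle lysis yet be largely freed by sonication, even while matrix proteins such as TID1 stay insoluble. Settle this before making lines.

Split patient and donor lysates, matched at 2 mg/mL, after saving input. Sonicate one aliquot of each on ice, trying eight 5-second bursts first. Then centrifuge everything at 20,000 × g for 15 minutes at 4°C. Blot equivalent portions and express the pellet as a share of both fractions combined. Patient TID1 should stay down, with SOD2 and VDAC in solution.

If excess COX2 remains after sonication, rank chaperones by how far they reduce that resistant share relative to empty vector, tracking total COX2 separately. If the excess disappears, you have no demonstrated resistant COX2 aggregate to rescue. Rank them on resistant TID1 instead, and follow unsonicated COX2 as a secondary measure that may reflect loose assemblies or poor extraction.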